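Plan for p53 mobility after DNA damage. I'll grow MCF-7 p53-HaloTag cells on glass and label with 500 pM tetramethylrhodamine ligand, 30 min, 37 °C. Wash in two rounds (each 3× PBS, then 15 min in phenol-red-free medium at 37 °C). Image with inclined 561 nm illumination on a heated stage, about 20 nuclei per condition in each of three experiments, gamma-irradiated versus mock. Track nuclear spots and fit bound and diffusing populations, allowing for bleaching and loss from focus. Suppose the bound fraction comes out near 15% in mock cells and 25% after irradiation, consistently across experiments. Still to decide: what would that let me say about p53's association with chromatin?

I first wonder whether leftover dye would cancel between conditions. It might not, because irradiation stabilises p53, so a fixed background would make up more of the mock tracks. But turning a true 25% into 15% would require about 40% of mock tracks to be mobile contaminants, with almost none after irradiation. That is implausible with 500 pM ligand and two rounds of washing with time for efflux. Free dye also generally moves too fast to form trackable spots. Stuck dye would inflate the mock bound fraction more, shrinking the increase.

More p53 could also mean more crowded images and false links after irradiation. With labelling this sparse, I expect few, and they would tend to add apparent long jumps. Bleaching and loss from focus affect bound and diffusing molecules differently, but the fit allows for that.

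I would conclude that irradiation raises the share of labelled p53 that is chromatin-associated at any instant from about 15% to 25%, roughly 1.7-fold, while most remains mobile. This includes both specific and nonspecific binding. The fractions alone would not tell me whether p53 binds more often or stays longer, or which sites it occupies.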